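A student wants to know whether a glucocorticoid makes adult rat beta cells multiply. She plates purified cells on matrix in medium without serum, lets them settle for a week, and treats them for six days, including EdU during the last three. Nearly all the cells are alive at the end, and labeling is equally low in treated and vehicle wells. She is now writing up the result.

**Question 1. Can she call the compound inactive?**

She cannot. These cultures may lose their proliferative response to glucocorticoids by day 6, and survival says nothing about whether they retain it. She should write, "No increase after a day 7 start; inconclusive because responsiveness may have been lost." Extra wells or longer labeling would leave the same doubt.

**Question 2. How should she schedule a culture that must end on day 13?**

She should lengthen the treatment, beginning on day 1, or day 3 at the latest. She renews compound every three days, gives 10 µM EdU on days 10–13, and compares live counts with baseline and vehicle. Sustained early treatment goes on recruiting cells for around two weeks.

**Question 3. How could she show that timing was responsible?**

The window rests on little evidence, so she should split each preparation and treat on days 1–7 or 7–13. Each arm needs a final 72-hour pulse, its own vehicle and a methylprednisolone control. A response confined to the early arm confirms timing. If neither responds, she checks dose, glucose and EdU detection.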